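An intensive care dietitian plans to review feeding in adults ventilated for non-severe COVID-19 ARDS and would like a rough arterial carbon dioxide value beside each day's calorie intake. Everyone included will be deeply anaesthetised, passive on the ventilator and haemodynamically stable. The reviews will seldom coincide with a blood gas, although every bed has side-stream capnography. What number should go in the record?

Begin with where the monitor's number comes from. Perfused alveoli release gas with a PCO2 close to the arterial value, PaCO2. Ventilated alveoli with little blood flow release gas containing little CO2. The capnograph samples the blend, so:

Ordinary end-tidal reading = PaCO2 − G

Here G is the shortfall caused by dilution. In this kind of ARDS it averages about 11 mm Hg, with a standard deviation near 6. Adding 11 to every reading would leave all that scatter in place. G also rises with PaCO2 and becomes very unpredictable above 50 mm Hg.

A better estimate needs a different exhalation, obtained by the clinician managing the ventilator in a patient whose circulation tolerates apnoea. Set the rate to 10 per minute, which gives 60/10 = 6 seconds per breath. Choose an inspiratory-to-expiratory ratio of 1:2, so that expiration lasts 6 × 2/3 = 4 seconds. Pause at full inspiration for 10 seconds, release, and take the value at the end of that first exhalation. Then return the ventilator to its earlier settings.

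For this breath:

Post-hold reading = pre-hold PaCO2 + b + e

The average offset b is about +1 to +2 mm Hg, so the entire underestimate has gone. The individual error e has a standard deviation near 3, half the previous scatter. A reading of 44 would thus suggest a PaCO2 in the low forties, allowing for a miss of up to about 8 in either direction.

The size of b is known from observation and does not follow from the dilution argument. CO2 gathering during the pause might simply be cancelling continued dilution, so the agreement is no evidence that dead space has vanished.

Enter the post-hold value in the feeding record as estimated PaCO2. Use arterial blood instead for severe or non-COVID ARDS, instability, hypocapnia, brain injury, obstructive disease or embolism, and for any treatment decision that 8 mm Hg could reverse.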